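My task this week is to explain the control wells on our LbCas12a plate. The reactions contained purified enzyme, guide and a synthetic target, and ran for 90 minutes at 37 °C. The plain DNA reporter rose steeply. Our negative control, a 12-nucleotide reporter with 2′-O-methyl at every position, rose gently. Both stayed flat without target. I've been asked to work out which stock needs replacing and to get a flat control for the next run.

Curves like these arise when target switches on LbCas12a and it cuts nearby single strands, including fully 2′-O-methyl or phosphorothioate ones. Our stocks may therefore be clean. What I should replace is the control, using locked nucleic acid (LNA) throughout, because partial LNA just slows the enzyme or shifts where it cuts. Not every lab sees the same behavior, so I'll follow old, new and DNA reporters for three hours, with and without target. I'll accept the new one if it stays at baseline and remains full length on a denaturing gel.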